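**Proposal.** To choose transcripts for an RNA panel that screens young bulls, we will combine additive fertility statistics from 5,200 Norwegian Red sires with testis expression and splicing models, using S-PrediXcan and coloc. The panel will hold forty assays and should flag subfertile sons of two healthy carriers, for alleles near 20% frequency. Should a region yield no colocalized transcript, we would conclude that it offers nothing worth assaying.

**Review.** The exclusion rule relies on a test of proportional response, although the condition sought appears only at full dose. Such a test spreads an effect confined to a few individuals across many who show none, and so understates the evidence.

In this proposal, healthy carriers outnumber affected homozygotes eight to one, and about two thirds of a fully recessive locus's chi-square signal would be forfeited. An empty region could therefore contain exactly the transcript that the panel is meant to measure.

I recommend supplying recessive association statistics to both programs. The applicants may have thought this impossible because the weights are per allele. However, those weights describe RNA, which can respond to each copy even when fertility does not, and the summary-based calculation admits recessive z-scores as an approximation.

They should add scans coded 1/0/0 and 0/0/1, select the stronger result at each variant, and reverse signs from the former. Where recessive peaks dominate, the complete statistics should go forward, with separate Bonferroni corrections for genes and intron clusters. Because that selection exaggerates significance, a place on the panel should also require PP.H4 above 0.8. Regions that remain empty with recessive input should be listed as unresolved.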